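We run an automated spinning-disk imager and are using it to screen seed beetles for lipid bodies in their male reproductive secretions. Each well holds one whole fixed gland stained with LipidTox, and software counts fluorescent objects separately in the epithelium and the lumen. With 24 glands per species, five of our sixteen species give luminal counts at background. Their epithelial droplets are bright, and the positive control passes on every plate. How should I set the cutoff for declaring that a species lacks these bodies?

Cut open fresh glands from those five species and restain them before choosing any cutoff. The fixed wall may admit dye in some beetles and exclude it in others, and your software counts an unstained body as no body. Extra wells repeat that error. Plate controls validate reagents and imaging, while epithelial droplets show only that dye reached the wall.

1. Check in transmitted light that each opened gland retains its secretion, and aim the imaging fields near the cut. Avoid detergent as a shortcut, since it can extract lipid.
2. Include opened glands of a positive species to show that the bodies survive handling.
3. Inspect glands, preferably living, by differential interference contrast (DIC).
4. Stain more opened glands with a chemically different dye that labels the bodies in your positive species.

Call a species positive if luminal bodies now stain for neutral lipid. Call it negative only if both dyes fail on exposed contents and DIC shows no similar bodies. Everything else is unknown. How often walls exclude dye is not established, so compare opened and intact wells for all five.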